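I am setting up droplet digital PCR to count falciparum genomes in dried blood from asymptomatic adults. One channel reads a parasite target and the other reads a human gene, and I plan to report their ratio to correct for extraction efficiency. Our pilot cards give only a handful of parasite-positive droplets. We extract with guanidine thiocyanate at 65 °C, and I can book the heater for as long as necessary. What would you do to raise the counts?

Book only one hour for lysis, two at most, and purify immediately afterwards. Leaving spots in that hot buffer until morning can increase human copies while parasite copies vanish. Your ratio would then exaggerate the loss, and droplets cannot count DNA that extraction failed to recover. Tune conditions on parasite copies per spot, comparing at least three low-density spots in duplicate against the one-hour treatment. Put a weak positive spot and a blank through every extraction. The supporting evidence is thin and comes from conventional PCR and qPCR, so confirm it on your instrument.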